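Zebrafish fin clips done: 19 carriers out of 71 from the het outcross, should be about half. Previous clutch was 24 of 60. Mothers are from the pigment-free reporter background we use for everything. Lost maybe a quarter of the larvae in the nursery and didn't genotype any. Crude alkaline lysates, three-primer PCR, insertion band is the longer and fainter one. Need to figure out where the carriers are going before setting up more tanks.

My best bet is that the PCR is calling carriers wild type, since the longer, fainter band drops out first in crude lysate. The 19 of 71 is well beyond chance, though 24 of 60 alone isn't. Nursery deaths could only explain it if nearly all were carriers.

1. I'll retest the 52 negatives with just the insertion primer pair, using lysate diluted 1:5 to 1:10, with known carriers, wild type and water as controls. A separate wild-type reaction will check each lysate. If carriers appear, I'll keep the reactions separate or redesign for a 150 to 250 bp junction product.
2. If the negatives hold, I'll genotype about 96 embryos from one pair at 2 to 3 dpf, including abnormal ones. Half being carriers would point to nursery loss, so I'd raise siblings at low density and genotype the dead and the survivors.
3. If carriers are dying, I'll cross the same father to a robust wild-type female, to see whether the pigment-free background contributes.
4. If embryos are already short, I'll check whether the father is really a het rather than a mosaic founder, and try another carrier and the reciprocal cross.

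I'll keep the negative fish and hold off on new tanks until the rerun is back. The 19 carriers should cover the next generation anyway.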